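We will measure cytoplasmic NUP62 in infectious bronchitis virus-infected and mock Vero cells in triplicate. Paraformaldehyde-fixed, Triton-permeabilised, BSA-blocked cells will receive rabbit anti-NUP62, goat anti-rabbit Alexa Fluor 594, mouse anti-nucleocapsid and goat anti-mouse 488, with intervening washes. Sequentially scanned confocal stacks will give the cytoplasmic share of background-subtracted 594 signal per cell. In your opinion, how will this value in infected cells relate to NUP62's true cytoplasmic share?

Two-colour indirect immunofluorescence was developed on fixed cells with primaries from different species. It relies on each secondary recognising only its own primary, on similar antigen access across compartments, and on identifiable cell boundaries. Vero monolayers generally meet these conditions, but infection adds abundant cytoplasmic nucleocapsid and can fuse cells.

If the anti-rabbit secondary bound the mouse antibody, nucleocapsid would appear in the 594 channel and mimic NUP62 dispersal, unnoticed in mock cells. To matter, that signal would have to be an appreciable fraction of the NUP62 signal. Here, however, the anti-rabbit reagent is applied and washed out before the mouse antibody arrives. Any mouse antibody captured by its free binding sites would sit where 594 label already is. Likewise, anti-mouse binding to rabbit antibody would affect only the 488 channel. Both secondaries are goat, so they should not recognise each other, and sequential scanning makes bleed-through small.

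Fusion affects the unit of measurement. A syncytium should be scored as one object, with all its nuclei included and their rims assigned to the nuclear compartment, as in mock cells.

The measured value should therefore approximate NUP62's true cytoplasmic share, within ordinary staining and segmentation limits, without appreciable inflation by nucleocapsid. A clear increase over mock would indicate a real shift in NUP62 distribution.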